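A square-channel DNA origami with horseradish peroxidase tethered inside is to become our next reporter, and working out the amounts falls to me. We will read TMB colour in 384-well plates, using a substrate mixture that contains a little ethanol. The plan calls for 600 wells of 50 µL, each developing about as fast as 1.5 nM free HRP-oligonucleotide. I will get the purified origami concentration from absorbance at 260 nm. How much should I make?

The quick sum is 30 mL at 1.5 nM, or 45 pmol, but that assumes each channel performs like one free enzyme. Open tubes can be severalfold less active, and worse still in TMB with ethanol. Well-loaded closed cages can be roughly ten times more active with ABTS. Results differ between labs and nobody knows why, so I can't borrow a factor for our channels. I'll make a small batch and measure it.

First, I'll prepare loaded channels from 0.15 to 60 nM, with one point at 1.5 nM. That leaves room for a surprise in either direction.

Second, I'll make the reference by mixing 1.5 nM free conjugate with channels that lack capture strands.

Third, I'll send another portion of those strandless channels through the whole loading and purification procedure. If it shows appreciable activity, loose enzyme is getting through, and I'll purify my samples again before using their rates.

Fourth, I'll read all three on one plate, with blanks, in our actual TMB mixture. The pH, salts and ethanol must match throughout.

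Fifth, I'll fit initial slopes, subtract the blank and keep the range where slope is proportional to concentration. Channel slope per nanomolar divided by conjugate slope per nanomolar is r. Everything hangs on this number, which covers both how much enzyme the channels hold and how fast it works.

Sixth, I'll set the working concentration to 1.5 nM/r. If r were 0.1, that would mean 15 nM and 450 pmol in total. If it were 3, I would need only 0.5 nM and 15 pmol.

Seventh, I'll run a few wells at the calculated concentration to confirm the colour at our reading time.

Finally, I'll take 45/r pmol, add enough for repeats, divide by the fraction recovered after purification, and fold that much.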